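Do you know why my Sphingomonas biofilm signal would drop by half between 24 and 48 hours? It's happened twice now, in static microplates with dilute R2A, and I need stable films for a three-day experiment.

The likeliest cause is starvation followed by dispersal. Dilute R2A has very little carbon, and a static well can use it up within a day. I'd replace the medium every 12 to 24 hours, starting before the drop, by gently exchanging about three quarters of the volume with prewarmed medium.

One plate read at 24, 48 and 72 hours, with separate wells for each time, should distinguish the main possibilities:

- If it is starvation, fed wells will hold their signal while unfed wells fall. Include a higher R2A strength too, which may let you feed less often.
- If older films are coming off during washing, you'll see them intact beforehand and flakes in the rinse. Pipette slowly against the wall and use fewer washes.
- If oxygen is limiting, feeding won't help much, but reducing the volume to 100 µL in a 96-well plate or shaking gently should.

If your signal is metabolic, such as resazurin, check it against crystal violet, because starved cells can stay attached while their activity falls. Fill the outer wells with water to limit evaporation over three days.

Should feeding disturb the films too much, grow them on peg lids and move the lid to fresh medium daily.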